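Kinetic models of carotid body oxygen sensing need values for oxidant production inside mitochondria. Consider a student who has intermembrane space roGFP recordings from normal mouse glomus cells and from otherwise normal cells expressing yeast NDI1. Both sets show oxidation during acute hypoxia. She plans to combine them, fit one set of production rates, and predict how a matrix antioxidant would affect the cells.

Similar intermembrane space signals can conceal opposite matrix responses. Hypoxia normally lowers matrix oxidants in glomus cells, but matrix-facing NDI1 makes them rise, even beside working complex I. A pooled model would therefore misrepresent what the antioxidant acts on.

Before fitting, record matrix-targeted roGFP in both groups, without other GFP reporters. Calculate the background-corrected ratio F400/F484 and subtract its baseline from its value just before reoxygenation. If only NDI1 cells show a reversible increase, fit them separately with an additional matrix source. Treat that source as provisional, since leakage from NDI1 is inferred.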